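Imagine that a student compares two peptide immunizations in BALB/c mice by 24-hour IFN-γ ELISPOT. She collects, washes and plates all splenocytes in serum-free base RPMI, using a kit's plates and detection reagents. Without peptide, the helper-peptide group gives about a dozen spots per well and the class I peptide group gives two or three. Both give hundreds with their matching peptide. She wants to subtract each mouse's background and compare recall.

**1. When can background confined to one group be misleading?**

A kit's proprietary medium can give high no-peptide counts in just one immunization group, which is easily taken as proof of activation in vivo.

**2. Does that apply to her plates?**

No. Her cells are in serum-free RPMI from collection onward, so kit medium cannot contribute to the difference.

**3. How should she proceed?**

Her background is small beside the peptide responses. She should report each mouse's no-peptide count, subtract it, and compare the groups as planned.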